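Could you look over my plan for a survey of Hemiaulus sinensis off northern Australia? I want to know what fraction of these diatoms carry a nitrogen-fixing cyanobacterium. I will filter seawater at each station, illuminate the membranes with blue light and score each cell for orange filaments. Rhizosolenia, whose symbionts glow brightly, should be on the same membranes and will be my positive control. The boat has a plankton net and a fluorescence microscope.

Scoring orange filaments misses any symbiont lacking that colour, and Rhizosolenia cannot validate a zero in another host. In North Pacific Hemiaulus hauckii blooms, informal observations show that the symbiont can fluoresce red and be invisible on filters, even when nearly every host carries it. For your species, this is only a risk.

Whenever cells look empty, gently crush live ones on glass and tease their contents apart. Look for filaments with heterocysts, whatever their colour, under transmitted light and fluorescence that passes red. If this reveals extra symbionts, score crushed cells. Otherwise, keep your filter counts.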